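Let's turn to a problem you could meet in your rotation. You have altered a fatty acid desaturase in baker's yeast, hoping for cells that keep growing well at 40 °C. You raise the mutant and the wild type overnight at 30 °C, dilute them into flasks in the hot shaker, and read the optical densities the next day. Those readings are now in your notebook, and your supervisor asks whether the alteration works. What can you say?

A yeast physiologist would notice that these cells were at 30 °C only yesterday. They may still be living on machinery they made there, and a true advantage can take a couple of days to surface. So even identical readings wouldn't settle it. Keep both strains hot and keep them dividing. Every 24 hours, measure each replicate, then start it again in fresh broth at an OD600 of 0.1. Do that for about seven passages, or longer if the daily readings haven't settled. The settled 24-hour densities are the ones you compare.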